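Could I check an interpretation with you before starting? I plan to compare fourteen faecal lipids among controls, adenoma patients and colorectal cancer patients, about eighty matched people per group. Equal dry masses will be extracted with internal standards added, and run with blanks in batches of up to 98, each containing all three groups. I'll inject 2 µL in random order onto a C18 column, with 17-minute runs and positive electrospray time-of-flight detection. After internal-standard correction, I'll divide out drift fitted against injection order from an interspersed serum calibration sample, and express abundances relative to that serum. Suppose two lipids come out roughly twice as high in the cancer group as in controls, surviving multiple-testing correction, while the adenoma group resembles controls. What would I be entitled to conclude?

If the twofold result were false despite satisfactory controls, the error would have to track diagnosis. One candidate is injection-to-injection variation that neither the internal standards nor the serum captures. Such variation exists, but random order and mixed batches spread it across groups. Even a residual scatter of 30% would leave only roughly 5% uncertainty in a ratio of means with eighty people per group, far short of a doubling. The common serum denominator cancels in that ratio.

Randomization cannot remove ion suppression caused by the samples themselves, and serum cannot reveal suppression peculiar to faeces. However, cancer extracts would need to shift the analyte response twofold relative to its internal standard, consistently across patients. That is unlikely with chromatographic separation and closely eluting standards. A dilution series or spike recovery in pooled extracts from each group would check it if the standards elute far away.

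A real difference could also have an indirect source. Tumours bleed and shed cells, which could plausibly supply cholesteryl esters or sphingolipids. This would affect the explanation while leaving the measurement valid, and faecal haemoglobin would help assess it.

The supported conclusion is that these two lipids are about twice as abundant per unit dry faecal mass in the cancer patients as in matched controls, with no comparable rise detected in adenoma. They are candidate markers of established cancer. The result does not establish absolute concentrations, causation or tumour origin, and diagnostic value would need testing in an independent cohort.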